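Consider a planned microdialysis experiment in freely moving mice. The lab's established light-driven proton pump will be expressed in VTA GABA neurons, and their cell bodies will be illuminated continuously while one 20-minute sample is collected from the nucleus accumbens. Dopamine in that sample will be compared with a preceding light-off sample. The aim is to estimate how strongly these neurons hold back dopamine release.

A dialysis sample averages over its collection time, so it reflects inhibition across all 20 minutes. Define suppression as s(t) = 1 − r(t)/r₀, where r(t) is firing under light and r₀ is light-off firing in the same behavioral state. If suppression averages a in the first minute and b thereafter, then

mean suppression = (a + 19b)/20.

Thus b carries 95% of the weight, and a brief test pulse never measures it.

Nor can we assume that b equals a. With 10 mW on these cell bodies in restrained mice, the proton pump eArch3.0 has an effect on accumbens oscillations that declines over one minute. The effect of the chloride pump eNpHR3.0 endures for 30. A pooled sample from moving mice might therefore understate the neurons' influence.

Since laboratories obtain different results, measure a and b in light-responsive units from a few mice at the intended power, and inspect post-light firing for rebound. Collect early and late dialysate separately. Retain the established pump if suppression holds. Otherwise, shorten the illumination or validate eNpHR3.0 before estimating dopamine release.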